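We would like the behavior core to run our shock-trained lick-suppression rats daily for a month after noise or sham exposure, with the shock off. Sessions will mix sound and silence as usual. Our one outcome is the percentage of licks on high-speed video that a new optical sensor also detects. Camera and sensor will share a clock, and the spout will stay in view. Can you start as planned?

Timing mismatch would be the usual concern, but the shared clock removes it. We also noticed that a trained inhibition will go unenforced for weeks, which generally lets the inhibited act return. In tinnitus screening, that carries even shams past their baseline cutoff, so we normally retain mild, capped shock for daily testing.

Your rats probably will lick more in silence. However, you aren't classifying them or comparing them with baseline. Each lick is checked against its own video record, and the reason the rat made it has no bearing on whether the sensor caught it. We'll run the month without shock, as requested, and report the detection percentage.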